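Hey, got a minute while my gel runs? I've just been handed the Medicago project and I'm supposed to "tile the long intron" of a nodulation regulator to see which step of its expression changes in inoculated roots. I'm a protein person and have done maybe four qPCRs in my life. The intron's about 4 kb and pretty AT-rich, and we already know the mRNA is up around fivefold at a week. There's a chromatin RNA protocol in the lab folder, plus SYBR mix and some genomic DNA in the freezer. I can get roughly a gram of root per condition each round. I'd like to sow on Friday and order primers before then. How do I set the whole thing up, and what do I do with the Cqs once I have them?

You'll be running qPCRs along the intron as a proxy for new transcription, to see whether that explains the fivefold rise in mRNA.

Order six to eight pairs, spaced about every 500 to 700 bp, with 80 to 150 bp products and melting temperatures near 60 °C. AT-rich stretches may need primers of 25 to 30 bases. Check specificity in Primer-BLAST against your accession. Add pairs across both exon-intron boundaries, the spliced junction, and two reference genes such as PTB and ubiquitin.

While the plants grow, test the primers on a genomic DNA dilution series (cDNA for spliced products), looking for one melt peak and 90 to 110% efficiency. Extend at 60 °C, which suits AT-rich templates. Sow spares to practise the prep.

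Grow inoculated and mock roots on low nitrogen, in at least three independent rounds, and snap-freeze the same root zone at seven days. A gram should do. Save a tenth of the powder for total RNA to confirm induction, and use the rest for chromatin RNA. Tile both, since excised intron may stay on chromatin and disguise a splicing change. Treat with DNase, then reverse transcribe equal amounts with random hexamers, since oligo(dT) misses nascent RNA. Run triplicate wells and no-RT controls, which should come up at least five cycles later, because leftover DNA looks just like intron RNA.

For each amplicon, subtract the mean reference Cq to get ΔCq, then subtract mock from inoculated to get ΔΔCq. Fold change is 2^(-ΔΔCq), so fivefold is about 2.3 cycles earlier. Plot log2 fold change against position, and do statistics on ΔCqs with rounds as replicates. Don't compare raw Cqs between primer pairs.

A roughly fivefold rise throughout, in both fractions, suggests more polymerase entering the gene. An unchanged intron in both points towards mRNA stabilisation. A rise only further along suggests less premature termination, altered elongation or altered splicing. In that case, plot mock total RNA alone, calibrated against your genomic DNA curves. If it climbs along the intron, excised intron is probably cleared slowly and faster splicing would fit. If it declines, slower splicing would fit. Cross-check with the boundaries: a fall relative to the spliced product suggests faster splicing, provided mRNA stability is unchanged. Intron levels also depend on turnover, so confirm a transcriptional change by Pol II ChIP.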